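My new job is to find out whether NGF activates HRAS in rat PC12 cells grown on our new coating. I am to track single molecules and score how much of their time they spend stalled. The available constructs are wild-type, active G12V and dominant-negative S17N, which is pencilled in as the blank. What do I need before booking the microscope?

My blank could read high and bury the response. In EGF-treated SW48 cells, inactive KRAS S17N stalls more than wild-type or oncogenic KRAS. Perhaps it lingers on its frequently trapped activator SOS1, or perhaps it sticks to other membrane components. Labs disagree on the finding, and HRAS in PC12 needs its own test. I'll track all three constructs at matched expression, about 20 starved cells each, before and after NGF. If S17N clearly exceeds starved, unstimulated wild-type, I'll make that wild-type my blank and confirm activation by HRAS-GTP pull-down.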